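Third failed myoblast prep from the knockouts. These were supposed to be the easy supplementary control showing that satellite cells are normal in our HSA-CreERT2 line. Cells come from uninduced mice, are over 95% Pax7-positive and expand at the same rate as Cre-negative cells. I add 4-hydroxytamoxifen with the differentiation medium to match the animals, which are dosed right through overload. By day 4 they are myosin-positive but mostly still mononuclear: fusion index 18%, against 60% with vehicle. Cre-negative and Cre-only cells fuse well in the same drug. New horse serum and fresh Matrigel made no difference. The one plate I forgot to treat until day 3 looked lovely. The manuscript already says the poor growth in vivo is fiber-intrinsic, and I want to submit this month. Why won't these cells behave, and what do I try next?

Your preps are probably fine, and are telling you that the gene is needed for fusion. The HSA promoter switches on as myoblasts differentiate, so adding 4-hydroxytamoxifen with the medium probably deletes the gene in myocytes before they fuse. They then make myosin but stay mononuclear. Your controls exclude drug and Cre toxicity, and the day 3 plate fits because fusion was largely done, although it is one plate with little time to lose protein.

This matters for the manuscript. With tamoxifen given throughout overload, differentiating satellite cells could also lose the gene, so the poor growth may partly reflect failed myonuclear addition. The fiber-intrinsic claim isn't yet supported. Deletion before fusion isn't settled and may not occur in every setup, so check recombination in your mononuclear myocytes and in myogenic cells, including differentiating ones, sorted from dosed mice at days 3 to 7 of overload.

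Next, split one prep into vehicle, drug during proliferation only with washout, drug from day 0, and drug from day 3. Score fusion, recombination and protein loss, following the late group and matched vehicle wells to day 6 or 7. I'd expect only day 0 treatment to block fusion. Mixing labeled knockout and control myocytes will then show whether one or both partners need the gene.

This week, stain your existing sham and overload sections for dystrophin, PCM1 and DAPI to count myonuclei per fiber, with Pax7 on adjacent sections. Normal myonuclear gain despite poor growth would support your interpretation. Reduced gain would implicate fusion, though the fault could lie in either the myocyte or the receiving fiber.

The decisive experiment is to induce, wash out for at least two weeks, and overload without tamoxifen, leaving satellite cells intact. A persisting defect supports a fiber-intrinsic role. Restored growth suggests either rescued fusion or resupply of the gene by new nuclei, so confirm deletion in unoperated muscle and measure expression within fibers by in situ hybridization at harvest.

That cohort will take at least five to six weeks. To submit this month, include the fusion result and myonuclear counts, describe the deletion as affecting fibers and probably differentiating myocytes, and drop "fiber-intrinsic". I'd start the mice now anyway, as reviewers are likely to ask.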